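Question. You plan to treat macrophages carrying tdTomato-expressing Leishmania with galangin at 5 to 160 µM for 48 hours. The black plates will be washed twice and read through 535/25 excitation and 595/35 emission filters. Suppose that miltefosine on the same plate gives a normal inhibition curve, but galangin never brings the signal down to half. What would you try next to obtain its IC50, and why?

Model answer. A failing reporter is the obvious worry, but the miltefosine curve would show that it responds properly.

The weaker point is that survival is inferred from light, in cells loaded with varying amounts of another substance. A detector sums everything in its band, so an additive that glows writes its own dose response over the biological one. In flow cytometry, the inhibitor trans-Ned 19 does this in the green channel, making cells with no reporter score as positive more often as the dose rises.

Here the additive is galangin, and its light would count as living parasites. Inhibition would be understated, and an active compound might be discarded. Higher doses would only add background.

Although flavonol aglycones fluoresce mainly green, they can obscure tdTomato in macrophages, probably through spectral overlap from compound held by the cells. With these filters, expect trouble from roughly 30 µM galangin, which washing and blank subtraction may not cure. I would therefore repeat the series on chamber slides, stain with Giemsa, and count amastigotes in 200–500 macrophages per culture. Multiplying the percentage infected by the mean amastigotes per infected cell gives an index, whose decline relative to vehicle yields the IC50. I would keep fluorescence only at doses where washed, treated, uninfected macrophages read like vehicle controls.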